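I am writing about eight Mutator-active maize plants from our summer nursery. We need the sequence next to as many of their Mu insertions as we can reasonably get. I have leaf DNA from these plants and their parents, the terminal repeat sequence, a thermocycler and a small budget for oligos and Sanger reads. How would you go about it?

I would use two PCR rounds. Order an outward Mu primer with 26–32 matching bases, melting at 65°C or higher, plus a 19-base tail. Also order at least four walkers consisting of the same tail, ten degenerate bases and a terminal six-base palindrome, preferably GC-rich.

Give each Taq reaction 40 ng DNA, 0.2 µM Mu primer and 0.3 µM of one walker. After 20 linear cycles at 72°C, allow two with annealing at 60°C. Transfer a 30-fold dilution into 0.4 µM tail primer and run 27 two-step cycles at 72°C.

Resist adding 60°C cycles to improve yield, and never exceed five. With walker priming probability p, junctions should scale with p and walker-to-walker products with p². A small p therefore favors junctions despite all the potential sites in maize, but extra permissive cycles let background catch up. This model is inferred, and p is unmeasured.

Carry each primer alone through round one and reamplify those tubes too. If only the pair produces bands, treat them as junctions and skip nesting. Check them against the parents, and clone before sequencing, since their two ends share the tail.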